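Stir catalase into diluted honey, and bacteria start growing in it sooner. The enzyme destroys peroxide, but it can also blunt a second antibacterial, methylglyoxal, so the change overstates what peroxide was doing.

Now put T-type calcium channel blockers on a dendrite. Calcium entry falls, but the voltage spike shrinks too, probably opening fewer channels of other kinds. Both times, one target gets the bill for a neighbour's work.

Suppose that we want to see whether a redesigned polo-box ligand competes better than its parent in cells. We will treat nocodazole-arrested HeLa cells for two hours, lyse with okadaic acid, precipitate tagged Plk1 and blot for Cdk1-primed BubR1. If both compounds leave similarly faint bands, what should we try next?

Again we are reading a drug's total effect as one action, when anything coupled to its target can contribute. Our neighbour is Cdk1, which Plk1 helps activate. Less priming, like a smaller spike, would shrink the signal further, and we might discard a real improvement because both compounds look strong.

BubR1 can lose a third to over half of its recovery without competition, even with those additives, probably through this feedback. So switch to PBIP1, which Plk1 primes itself. Measure its phosphorylated band per unit of bait, and confirm that this form survives in the input. Experience differs among labs, so also test both partners on a bait verified to resist both compounds. Whatever disappears from that bait cannot be counted as competition.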